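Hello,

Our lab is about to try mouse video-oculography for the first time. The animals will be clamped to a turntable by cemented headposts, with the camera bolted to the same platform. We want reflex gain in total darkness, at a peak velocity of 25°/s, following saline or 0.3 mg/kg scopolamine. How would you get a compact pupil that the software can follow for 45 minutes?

**Reply**

Newcomers generally fear that the head will move relative to the camera, but your rigid mounting takes care of that.

Your harder problem is that the drug under study disables the normal means of control. When something is set by two opposing pulls and one is blocked, urging that one on achieves little, and easing the other is more promising.

Pupil size is set by a muscarinic sphincter and an adrenergic dilator. Standard protocols stimulate the sphincter with pilocarpine, but scopolamine blocks its receptors. Copy them and you're likely to get clean control traces with little to compare them to.

Buy Combigan, which is brimonidine 0.2%/timolol 0.5%, and use it alongside 1–2% pilocarpine. The brimonidine lowers noradrenaline release at the dilator. This is known from practice, without comparative pupil measurements, so try the following on scopolamine-treated mice first. Apply 1–2 μL of Combigan as you inject, and equal pilocarpine five minutes later, removing the overflow each time. Start rotating after a further quarter of an hour. Once you have the least that works, give both drops to every mouse, saline controls included.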